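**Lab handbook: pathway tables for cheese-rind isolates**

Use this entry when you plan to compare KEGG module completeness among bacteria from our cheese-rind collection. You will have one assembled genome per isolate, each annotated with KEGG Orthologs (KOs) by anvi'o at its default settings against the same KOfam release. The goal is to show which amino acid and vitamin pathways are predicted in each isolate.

KO calls arise when proteins are searched against KOfam profiles and their bit scores are compared with each profile's threshold. Some profiles, built from very few sequences, have no threshold. Trouble arises when an annotator accepts their hits unfiltered, as MicrobeAnnotator v2.05 does, because very weak matches then raise module scores. Our genomes go through default anvi'o, which skips those profiles. The ordinary comparison is therefore the right one.

1. **Record the software version, settings and KOfam release.** These determine which hits were accepted, and defaults in later versions should be confirmed when the lab upgrades.

2. **Keep the KO lists as delivered.** Skipped profiles contribute no calls, so there are no unfiltered hits to remove or rescore.

3. **Leave the recovered near misses in place.** For unannotated proteins, anvi'o already considers hits that fall somewhat below a threshold and assigns a KO when all qualifying hits agree. A second rescue by hand would repeat that work.

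4. **Calculate completeness in the same way for every isolate.** Shared settings and module definitions keep differences in processing from appearing as differences between bacteria.

5. **Compare the pathways individually.** Two isolates can have equal numbers of near-complete modules while encoding different ones, and our question concerns particular amino acids and vitamins.

6. **Examine the genes behind any conclusion that depends on a short module or rescued call.** Look at reference alignments, conserved domains and neighboring genes. This is routine with any annotator, since one gene can decide a short module and rescued calls have less support than those that pass outright.

7. **Describe the results as predictions.** A sequence match does not show that an enzyme is active on the rind, even when a second annotator agrees.

Go ahead and build the pathway table from the anvi'o output, with no extra filtering.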